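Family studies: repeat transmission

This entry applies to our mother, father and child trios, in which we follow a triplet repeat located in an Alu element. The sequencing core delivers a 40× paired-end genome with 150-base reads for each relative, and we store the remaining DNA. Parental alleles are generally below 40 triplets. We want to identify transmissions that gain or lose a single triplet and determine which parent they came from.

The usual approach is to run a short-read caller and retest only the families with inconsistent genotypes. However, these callers can disagree with long-read amplicons in around two thirds of people with longer normal alleles. If parent and child both lose the long allele from their calls, the family may look consistent and never be retested. We therefore sequence long-read amplicons from every relative being compared.

1. Build SNP haplotypes from the genomes and select informative trios. The SNPs show which chromosome was transmitted.
2. Retrieve DNA for all three members, since an error in either generation can create or hide a change.
3. Perform long-range PCR with primers in unique sequence, and log the gel bands. Unique primers avoid other Alu copies, and the bands provide a rough size check.
4. Sequence purified products to about 3,000 nanopore reads through the repeat per person. This can support a consensus for each allele, although no minimum has been established.
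5. Basecall everything with one model. Switching modes can shift counts by a couple of units at a hexamer repeat on older chemistry. The effect on our repeat and newer chemistry is untested.
6. Run TRGT with one boundary definition, so that relatives are counted alike.
7. Review individual reads, particularly when the gel or haplotype contradicts a call. PCR can stutter and favor shorter templates. An absent long allele on a long-allele haplotype suggests dropout or, rarely, recombination.
8. Send a subset for capillary fragment analysis before declaring counts exact or benchmarking against them. Systematic errors persist at any depth.

The short-read error estimate rests on one locus, with amplicons taken as correct. Any proposed shortcut, including custom read counting, must be checked against validated amplicons in a few dozen people enriched for longer alleles. Record exact two-allele agreement, missed alleles, and signed error by length. Where neither DNA nor long reads exist, label lengths approximate.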